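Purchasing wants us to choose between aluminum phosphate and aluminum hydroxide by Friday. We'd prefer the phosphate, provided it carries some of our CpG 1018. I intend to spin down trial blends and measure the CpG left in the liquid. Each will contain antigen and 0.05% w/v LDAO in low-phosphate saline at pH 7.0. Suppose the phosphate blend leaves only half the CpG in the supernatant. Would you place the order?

I'd wait. That binding could be real, but 0.05% LDAO itself depletes CpG 1018 from such saline without visible precipitation, and a detergent-containing control disguises this.

Because labs report mixed results, run replicate aluminum-free CpG tubes in your buffer, with and without LDAO, through your normal incubation and spin. Read them at 260 nm against matched blanks. A deficit with LDAO beyond replicate variation means the assay is compromised.

Lower LDAO as far as your antigen tolerates, establish full aluminum-free recovery with antigen present, and choose the adjuvant from blends measured under those conditions.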